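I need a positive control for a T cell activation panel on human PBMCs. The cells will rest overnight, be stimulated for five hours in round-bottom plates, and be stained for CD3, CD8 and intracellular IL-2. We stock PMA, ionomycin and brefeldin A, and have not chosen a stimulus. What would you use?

Before borrowing the standard recipe for full activation, ask how far downstream you are measuring, since an early step may need fewer inputs than the finished response. For example, 50 nM PMA alone shifts IκBα and phospho-p65 in essentially all T and B cells at 30 minutes, probably through protein kinase C, though monocytes show no robust shift. Assuming a need for ionomycin there underestimates the response.

That mistake requires an early readout, and yours is IL-2, the very output for which both signals are needed. Use the usual combination of about 50 nM PMA and 1 µg/mL ionomycin, with brefeldin A for the last four hours, and gate against unstimulated cells.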